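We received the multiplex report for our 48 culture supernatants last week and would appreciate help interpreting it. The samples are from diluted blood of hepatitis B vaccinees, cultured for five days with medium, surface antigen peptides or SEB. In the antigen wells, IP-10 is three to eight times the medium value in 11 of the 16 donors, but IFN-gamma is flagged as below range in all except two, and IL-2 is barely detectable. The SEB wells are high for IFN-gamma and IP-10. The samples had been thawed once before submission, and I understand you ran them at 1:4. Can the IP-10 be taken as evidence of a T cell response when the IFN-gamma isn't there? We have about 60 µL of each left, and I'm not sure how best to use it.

Yes, as supporting evidence. Small amounts of IFN-gamma induce much more IP-10, and our 1:4 dilution could have hidden them. Peptides may also degrade in long blood cultures, keeping IFN-gamma low. IL-2 is largely consumed by day five, and one thaw is unlikely to matter. However, innate stimuli also induce IP-10, so specificity needs confirming.

- I'd use the remainder for one high-sensitivity IFN-gamma assay, running antigen and medium pairs neat or at 1:2. A 25 µL format allows duplicates. Try two donors first, and thaw the rest only once.
- IFN-gamma rising with IP-10 would support a T cell response, although a negative wouldn't exclude one.
- Next time, include unvaccinated donors, a solvent control and an IFN-gamma blocking antibody, and harvest extra wells at 24 hours for IL-2 and IFN-gamma. Peptides don't underperform in every lab, so check yours against low-endotoxin recombinant surface antigen at day five.

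Meanwhile, report these as antigen-induced IP-10 responses.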